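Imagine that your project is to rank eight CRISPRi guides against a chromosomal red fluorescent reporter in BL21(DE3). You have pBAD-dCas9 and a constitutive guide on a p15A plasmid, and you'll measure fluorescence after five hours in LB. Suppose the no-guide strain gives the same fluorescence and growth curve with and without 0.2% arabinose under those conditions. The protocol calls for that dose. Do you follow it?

Yes, induce with 0.2% arabinose and score the guides in the normal way.

Let's recall when that would be bad advice. If you target gusA in this host with this kind of plasmid, the same dose leaves GusA activity low even in cells that have no guide. You can mistake that for silencing, and you lose the range you need for ranking. Since the best gusA guides give around 100-fold knockdown uninduced, you leave the sugar out for that assay.

Now look at what I told you about your own control. Its fluorescence is the same with arabinose, and so is its growth. Those are exactly the two things we care about. Whatever lies behind the GusA effect, your reporter keeps its full signal in induced cells.

So here is what you do. Start overnight cultures from three colonies of each guide strain and of the no-guide strain. Bring along a strain without the reporter, to tell you how much fluorescence comes from cells and broth alone. In the morning, dilute them all equally into fresh LB with the appropriate antibiotics and 0.2% arabinose. Grow them side by side for your five hours. Then read fluorescence and optical density, using the same instrument settings throughout.

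Subtract the medium blanks, divide fluorescence by density, and take away the value for the reporter-free cells. Divide each guide's corrected value by that of the induced no-guide strain. You now have the fraction of expression remaining. A value of 0.1 would mean tenfold knockdown, and a value near 1 would mean that the guide does little.

Average your replicates and put the eight guides in order, smallest fraction first. Keep the arabinose in the protocol, and take the guide at the top of that list forward.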